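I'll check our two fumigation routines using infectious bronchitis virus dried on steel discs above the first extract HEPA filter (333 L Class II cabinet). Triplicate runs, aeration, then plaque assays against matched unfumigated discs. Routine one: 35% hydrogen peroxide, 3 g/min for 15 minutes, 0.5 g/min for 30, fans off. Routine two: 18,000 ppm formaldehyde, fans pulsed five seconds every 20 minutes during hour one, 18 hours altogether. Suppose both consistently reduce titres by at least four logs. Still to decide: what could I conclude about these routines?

I could conclude that each routine, as run, reproducibly cuts infectious bronchitis virus on steel by at least 99.99% above this cabinet's first extract HEPA filter. Matched unfumigated discs account for losses from drying and waiting, so the reduction is due to fumigation, and the disc position shows that enough fumigant crosses the filter.

Does it matter that only the formaldehyde runs have fan pulses? It would if I were ranking the chemicals themselves, but I'm testing complete routines, each with its own fan setting and controls. Leaving the fans off should, if anything, hinder delivery, and peroxide would have passed anyway. Both routines would meet a four-log target at that site.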